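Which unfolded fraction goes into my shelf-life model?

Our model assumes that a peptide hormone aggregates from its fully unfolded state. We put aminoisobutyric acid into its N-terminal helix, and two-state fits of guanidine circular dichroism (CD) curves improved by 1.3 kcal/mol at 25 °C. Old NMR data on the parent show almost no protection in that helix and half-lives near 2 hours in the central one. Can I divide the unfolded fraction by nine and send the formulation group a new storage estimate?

Best answer: Hold off, because the fully unfolded fraction may have barely moved. You reinforced a helix that was already coming apart on its own. CD includes that helix in its signal, and a two-state fit can credit its improvement to the whole molecule. Ninefold is your optimistic limit, and your working assumption should be close to no change.

Get the model input from the central helix. Run D2O exchange on both peptides under matched conditions, checking for self-association. Use identical times, mostly from 30 minutes to 6 hours, plus a couple over the next two days. Aim for rate errors around 5%. For the slowest amides, calculate PF = k_intrinsic/k_observed. If exchange is EX2, divide the parent's unfolded fraction by PF_variant/PF_parent.

Also grab early one-dimensional spectra, since amides near the substitution may gain more protection. Keep those out of the global number.

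This kind of mismatch is sparsely documented, so no standard correction exists. Measure aggregation directly too. Local stiffening may delay it even with little global gain, which your model would miss.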